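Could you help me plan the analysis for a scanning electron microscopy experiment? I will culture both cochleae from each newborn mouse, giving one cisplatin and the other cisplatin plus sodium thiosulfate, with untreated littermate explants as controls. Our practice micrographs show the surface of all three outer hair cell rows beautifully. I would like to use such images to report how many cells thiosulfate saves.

Reserve explants from every condition for confocal imaging. Cisplatin can remove a hair cell's body while its bundle stays on the surface, so scanning micrographs can overstate survival by several percent or so.

Stain the reserved tissue with phalloidin and for myosin VIIa. Step through optical sections over equal lengths at matched positions, counting only bundles connected to their own bodies. Divide each treatment's mean by the untreated mean, scored likewise, and multiply by 100. Base the rescue claim on those values, and use electron microscopy to describe bundle structure.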